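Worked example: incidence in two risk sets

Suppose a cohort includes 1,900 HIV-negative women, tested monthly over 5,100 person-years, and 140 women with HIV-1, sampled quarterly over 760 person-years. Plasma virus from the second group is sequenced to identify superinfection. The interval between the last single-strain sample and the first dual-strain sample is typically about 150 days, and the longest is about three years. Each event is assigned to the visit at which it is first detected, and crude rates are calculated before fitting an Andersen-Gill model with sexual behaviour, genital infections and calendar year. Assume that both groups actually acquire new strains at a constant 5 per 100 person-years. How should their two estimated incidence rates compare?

Let's put the expected counts on the board. At 5 per 100 person-years, we get about 255 first infections and 38 superinfections. Each rate is just events divided by time at risk, so any bias has to change one of those two numbers.

We might worry that dating superinfections at detection places them too late. With a 150-day window, the average delay is about 75 days. Across 38 events, that adds roughly 8 person-years to 760, lowering the rate by about 1%. Even a three-year window adds only about 1.5 years, and monthly testing adds about 0.2% to the other group's time. To halve the superinfection rate, we would need to miscount hundreds of person-years. Late dating can blur associations with changing covariates, such as genital infections, but with a constant hazard it barely moves the group comparison.

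Now we ask what each test responds to. An HIV test detects infection against a negative background, whereas sequencing must find a distinct lineage among resident virus. If there were no superinfection, we would see each woman's sequences clustering together and gradually diverging. That drift seldom resembles an independent strain, though contamination could. Conversely, a new strain that stays rare, disappears quickly or closely resembles the first can be missed. Missing one in ten would give us 4.5, while halving the rate would require missing half. Repeated sampling gives persistent strains several chances to appear, and nothing stated implies losses that large, although we would check sensitivity before interpreting a real deficit as protection.

So we should expect both estimates to be near 5 per 100 person-years, with a rate ratio near 1 and at most a modest downward lean for superinfection. Chance alone gives rough 95% ranges of 4.4 to 5.6 for first infection and 3.4 to 6.6 for superinfection, which dwarf the dating error.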